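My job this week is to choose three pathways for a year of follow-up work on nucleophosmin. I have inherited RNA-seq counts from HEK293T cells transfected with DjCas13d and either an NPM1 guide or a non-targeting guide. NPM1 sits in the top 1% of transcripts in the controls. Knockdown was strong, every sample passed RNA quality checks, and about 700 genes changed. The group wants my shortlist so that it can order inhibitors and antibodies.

Ordinarily I would run enrichment on those 700 genes and take the top pathways, but that assumes they respond to losing NPM1. A target this plentiful activates a lot of DjCas13d, which then cleaves unrelated RNAs and can raise or lower hundreds of genes with no visible rRNA damage. The control guide leaves the enzyme idle, so it subtracts none of this. My shortlist could end up describing the enzyme's side effects.

First I will see whether the Cas13d transcript itself fell in the targeted samples, which would be a warning. Either way, I will request a repeat with hfCas13d and the same targeting and control spacers. It should give comparable depletion with far fewer changes, and I can spare a few points of knockdown.

Not every lab finds this ranking, so comparing the two datasets will be my own test. If knockdown is similar, I will distrust genes that move only with DjCas13d. I will rank pathways from the hfCas13d data and confirm their leading genes by siRNA before we buy anything.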